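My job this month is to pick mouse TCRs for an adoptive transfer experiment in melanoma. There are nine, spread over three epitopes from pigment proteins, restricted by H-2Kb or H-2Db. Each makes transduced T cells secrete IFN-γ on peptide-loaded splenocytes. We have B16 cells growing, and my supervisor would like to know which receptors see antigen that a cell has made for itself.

A quick B16 coculture could label good receptors as useless, perhaps every receptor against one epitope. A line can contain the protein yet display too little of a given peptide for a TCR of modest avidity, and B16 has little surface MHC class I at rest. Loaded splenocytes bypass processing, so they can't settle this. My priority is to vary antigen level and cell background from the outset.

1. I'll prepare B16, B16 overexpressing each full-length protein, and an unrelated line with Kb and Db, such as MC38, given the same constructs. I'll check that the constructs encode the exact epitopes. Antigen-knockout B16 and empty-vector MC38 will be my negatives.
2. I'll dilute effectors from 1:1 to 1:50, counting only cells bearing the introduced TCR, and measure both IFN-γ and target survival. The timing needs a pilot with these lines.
3. I'll draw a grid of targets against epitopes and tick a box when any TCR for that epitope responds specifically. A tick never carries over to another epitope. If an epitope gets none despite good peptide sensitivity, I'll push expression higher and try another cell type.
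4. I'll discard a silent TCR only if it fails in a ticked box. Anything that reacts to my negatives goes too.
5. I'll order the survivors within each epitope by function. Since CD8 peptide curves may be indistinguishable, I'll add purified, transduced CD4 cells to look for coreceptor independence. Multimer staining won't decide it.
6. I'll confirm finalists on melanoma cells freshly isolated from our model, because transfectants show only that processing is possible.

The evidence I know for this kind of miss is narrow and comes from HBV, with the cause unsettled. If my targets disagree, I'll titrate antigen within one line, then compare both backgrounds using the same construct at similar antigen and MHC levels.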